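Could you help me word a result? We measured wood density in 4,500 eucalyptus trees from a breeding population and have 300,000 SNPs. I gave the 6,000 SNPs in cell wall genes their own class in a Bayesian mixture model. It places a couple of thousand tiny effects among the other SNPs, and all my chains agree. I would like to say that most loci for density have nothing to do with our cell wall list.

Before writing that, find out what your model would return if the list were complete. Tiny effects are poorly localised, and your background class offers many linked stand-ins for cell wall SNPs. Models like BayesRC sometimes leak only a little signal this way and sometimes misplace most of the effects. Agreeing chains cannot tell you which has happened.

Generate artificial density values from your 4,500 trees' genotypes at your estimated heritability, drawing causal variants only from the cell wall class. Refit several replicates with unchanged classes and settings. Repeat with progressively more causal variants in the background, and compare counts by class and component with your real table.

Report all the scenarios that match. If the complete-list scenario is among them, your counts cannot support your sentence, though the list might still be incomplete. If only scenarios with most causal variants outside match, you have support for it.

Also sum inclusion probabilities over windows of about 50 kb. A convincing large effect in weak linkage disequilibrium with your listed genes is better evidence of an omission.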